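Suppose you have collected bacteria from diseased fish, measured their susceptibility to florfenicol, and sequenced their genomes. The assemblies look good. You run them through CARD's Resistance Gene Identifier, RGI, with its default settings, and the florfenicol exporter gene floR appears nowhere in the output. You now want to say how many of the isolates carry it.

You cannot say yet. RGI hides hits below a gene-specific bitscore cutoff, calling them Loose. That cutoff can be so tight that a full-length, 99%-identical floR in resistant *Flavobacterium psychrophilum* vanishes. So rerun with `--include_loose` and judge the hits yourself. Start with at least 80% protein identity, 80–120% of reference length, and an alignment covering most of the reference. Those values are unvalidated, so check for a gap in your sorted identities. Then cross-check every assembly with ResFinder, keeping imperfect matches. Only when neither search supports the gene should you write "not detected".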